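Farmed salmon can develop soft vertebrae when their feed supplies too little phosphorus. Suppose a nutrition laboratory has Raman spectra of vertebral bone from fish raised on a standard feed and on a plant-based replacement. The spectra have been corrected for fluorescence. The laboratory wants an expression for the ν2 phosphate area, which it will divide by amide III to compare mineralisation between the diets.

Ordinarily one integrates the whole band, but this assumes that everything under it comes from apatite. Bone matrix also scatters here, producing a shoulder at 380–410 cm⁻¹.

Let M and C be the amounts of mineral and matrix sampled. Because intensities add, the integral is aM + bC, whereas amide III is kC, with a, b and k constant. Their ratio is

R = aM/(kC) + b/k.

The second term survives even without mineral, so soft vertebrae suffer the greatest relative error. Raising the baseline onto the shoulder merely trades this for a loss from aM.

The contributions differ in position, however, so fitting can separate them. Represent 375–500 cm⁻¹ by one organic Gaussian held near 392 cm⁻¹ and four phosphate Gaussians starting at 420, 430, 450 and 460 cm⁻¹. Require non-negative heights and prevent the four from broadening into the shoulder. Fit the average first, then each spectrum with similar centres and widths. It follows that

aM ≈ 1.0645 × Σ(height × full width at half maximum),

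summed over phosphate alone. Support comes from limited mammalian material, so verify the shoulder's shape in an EDTA-demineralised vertebra.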